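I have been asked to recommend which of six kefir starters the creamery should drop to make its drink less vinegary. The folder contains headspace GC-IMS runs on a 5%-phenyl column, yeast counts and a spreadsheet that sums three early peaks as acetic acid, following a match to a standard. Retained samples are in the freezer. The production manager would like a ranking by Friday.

My ranking depends on those labels. Ethyl acetate and diacetyl can imitate all three peaks, while even 700 mg/L of acid may go unseen, so I could end up rejecting the most aromatic starter. Some setups resolve them, so I'll check ours with all three standards. Above all, I'll run a low-yeast ferment with equal or higher assayed acid. If the peaks are missing there, I'll rank by a separate acid assay and provisionally rename only peaks matching the aroma standards. Should diacetyl overlap, I'll try a polar column or a drift tube near 120 °C.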